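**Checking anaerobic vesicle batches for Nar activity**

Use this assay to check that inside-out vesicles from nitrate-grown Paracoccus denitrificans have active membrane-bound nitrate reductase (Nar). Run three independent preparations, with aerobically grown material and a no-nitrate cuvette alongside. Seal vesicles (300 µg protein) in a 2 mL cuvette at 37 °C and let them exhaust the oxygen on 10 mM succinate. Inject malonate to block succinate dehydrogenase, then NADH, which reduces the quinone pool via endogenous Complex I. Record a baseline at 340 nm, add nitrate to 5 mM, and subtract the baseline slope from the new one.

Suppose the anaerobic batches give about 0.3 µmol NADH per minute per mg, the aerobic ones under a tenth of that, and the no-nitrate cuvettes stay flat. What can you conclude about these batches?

A rate of 0.3 µmol per minute per mg corresponds to 90 nmol NADH per minute in this cuvette, or roughly 0.28 absorbance units per minute over a 1 cm path. The question is whether anything besides Nar could produce that change.

Subtracting the baseline assumes that the injection adds only nitrate, but it may also add oxygen. An air-saturated 20 µL addition would carry roughly 5 nmol O₂, enough to oxidize 10 nmol NADH. That equals about seven seconds of the observed reaction and cannot sustain the slope. The flat no-nitrate cuvettes also exclude an appreciable leak.

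The aerobic vesicles may differ in Complex I content, orientation and coupling as well as in Nar, so these factors need not cancel in the ratio. However, aerobic Paracoccus membranes normally oxidize NADH briskly, and the evidence for activity comes from adding nitrate within each cuvette. These differences could alter the fold change but would not create the response.

The periplasmic nitrate reductase, Nap, could also draw on quinol. Its catalytic subunits are soluble and largely lost during membrane preparation, however, and it is associated mainly with aerobic growth, the opposite of the pattern here.

All three anaerobic batches can therefore be accepted as containing active Nar, connected through the quinone pool to Complex I, with much more activity than the aerobic material. The figure of 0.3 µmol per minute per mg describes the whole NADH-to-nitrate pathway, so Nar's own maximum capacity may be higher.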